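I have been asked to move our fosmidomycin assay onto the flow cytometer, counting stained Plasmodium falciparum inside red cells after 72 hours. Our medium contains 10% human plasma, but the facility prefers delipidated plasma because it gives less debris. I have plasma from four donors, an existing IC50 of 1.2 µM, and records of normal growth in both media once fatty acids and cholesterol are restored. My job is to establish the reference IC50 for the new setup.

Two things are changing, and I could easily blame the cytometer for what the medium does. Fosmidomycin barely binds plasma proteins, but the parasite can phosphorylate external prenols and use them to prenylate proteins. That only matters once its own synthesis is blocked, so the growth records cannot reassure me. Even 10% plasma supplies enough, probably as geranylgeraniol, that delipidation should lower the IC50 roughly threefold.

I will split each donor's plasma and delipidate half, so donor differences cannot hide the effect. After dialyzing out the solvent, I will supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These support growth but cannot replace prenols.

The delipidated series should center on 0.4 µM. I will pilot twofold steps from 0.025 to 6.4 µM and adjust until I see both plateaus. Both media will run together on the cytometer. For each donor I will calculate IC50(whole)/IC50(delipidated), then average the logarithms and convert back.

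To check that salvage operates, I will add an arm with 5 µM geranylgeraniol, extending its doses upward to allow for a rise of tenfold or more.

If I can borrow a prenol kinase knockout, it needs much lower doses, since it may be around ten times more sensitive in plasma. It should show no rescue and little response to delipidation. If both lines shift alike, I will look for another cause, starting with leftover solvent.

I must not label the new reference salvage-free. Incomplete extraction or the red cells may still supply prenols, and lipid-rich albumin would bring its own.

The threefold figure rests on thin evidence, and the protective lipid is not firmly identified, so my paired ratios will decide what I report. Each medium gets its own reference value, with no claims about other drugs or patients.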